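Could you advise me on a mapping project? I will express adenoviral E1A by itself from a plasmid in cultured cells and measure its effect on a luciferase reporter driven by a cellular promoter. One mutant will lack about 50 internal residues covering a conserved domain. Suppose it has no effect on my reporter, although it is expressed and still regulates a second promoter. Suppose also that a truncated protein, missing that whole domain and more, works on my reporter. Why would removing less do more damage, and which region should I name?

A large internal deletion can abolish an activity that resides in an intact neighboring segment, while a larger truncation preserves it. This is established for one E1A activity, in reporter assays in one cell line. Expression and a working second activity do not exclude it, so you could wrongly credit both the domain and its best-known partner.

The deletion might distort the neighbor, or it might keep the protein out of the nucleus, but neither idea has been tested. You can map the activity without settling that.

1. Start with deletions of 10 to 25 residues that cover the missing stretch and both flanks without gaps. Run each beside wild type and empty vector. The flanks matter most, because your present design never examines them separately.

2. Truncate from each end to find a fragment that works without the domain. Tag the fragments, since they may lose your antibody's epitope, and allow for weaker signals. Confirm that they keep the original specificity, because fragments can act in cells that normally do not respond.

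3. Wherever a small deletion kills activity, particularly between domains, refill the gap with scrambled or unrelated residues of the same length. Restored activity means the segment is probably a spacer. If the replacements fail despite normal expression and localization, its sequence probably matters. Do this for both promoters, since one may need only the length and the other the sequence.

Then read the results together. If your truncated protein works with the original specificity, the domain is not essential. If only a flanking deletion loses activity, and the working fragment contains that flank, assign the activity there. Neither finding tells you why the large deletion failed.

Should no fragment lacking the domain pass these checks, the question remains open, and you should seek support from the small deletions inside it, followed by replacements. Until then, describe the mutant as inactive and name no region or partner.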